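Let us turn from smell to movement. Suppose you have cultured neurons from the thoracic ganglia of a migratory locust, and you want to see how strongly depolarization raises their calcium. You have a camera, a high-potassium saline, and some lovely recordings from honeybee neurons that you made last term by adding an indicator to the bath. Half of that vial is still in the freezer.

That vial may give you almost no usable signal. Cultured locust neurons swiftly pack several common AM-ester dyes into compartments and eject them, leaving little to sense cytosolic calcium. Reach first for Cal-520 AM, at 8 µM in HEPES-buffered L15 for 90 minutes at 30 °C. Its track record is in antennal lobe cultures, so you must verify it in thoracic cells. Give 5 µM calcimycin, an ionophore, to one set of dishes early and another late. Only when both brighten strongly and similarly should you interpret your potassium responses.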